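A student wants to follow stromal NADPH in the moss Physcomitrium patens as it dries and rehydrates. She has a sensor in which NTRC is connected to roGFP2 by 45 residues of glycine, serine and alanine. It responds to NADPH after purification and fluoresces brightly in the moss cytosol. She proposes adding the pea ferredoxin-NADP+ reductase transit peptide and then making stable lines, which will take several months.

Question 1. Why does her validation not establish that the plan will work?

Neither test required the protein to enter an organelle. A 45-residue linker can allow normal sensing and cytosolic expression yet prevent accumulation in chloroplasts, even with a suitable transit peptide.

Question 2. What should she build?

Her main construct should contain the transit peptide, NTRC with both catalytic domains, a 30-residue Gly/Ser/Ala linker and roGFP2, in that order. This length permits targeting with essentially the same NADPH response. She should order the original length alongside it with the same peptide, and treat other peptides or linker compositions as untested extras.

Question 3. How should she choose before making stable lines?

She should express both transiently and compare their fluorescence with chlorophyll autofluorescence. A diffuse cytosolic signal suggests failed targeting, while no signal could also reflect poor expression or degradation. The chosen variant must both localize and respond to NADPH as a purified dimer. Thirty residues is only a starting point for moss, because the evidence is qualitative and the mechanism is unknown.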